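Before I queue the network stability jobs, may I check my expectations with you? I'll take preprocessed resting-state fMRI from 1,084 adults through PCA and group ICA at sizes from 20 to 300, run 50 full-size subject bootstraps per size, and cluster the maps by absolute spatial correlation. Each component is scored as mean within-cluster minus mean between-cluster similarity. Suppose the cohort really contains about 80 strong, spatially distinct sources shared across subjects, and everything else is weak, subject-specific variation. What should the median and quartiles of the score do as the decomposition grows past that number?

The first thing I notice is that your quantiles run across components, so they depend on what fraction of the decomposition is real. That fraction is about 80/K at size K. I do wonder whether 50 bootstraps can pin them down, but a recurring component gets about 50 maps and 1,225 pairwise similarities. Those pairs aren't independent, yet even counting only 50 observations, the error in a score should be roughly a few hundredths. That is small beside the gap between reproducible and unstable components, so 50 is enough for this pattern.

Up to about 80, scores should be mostly high, with some instability at small sizes where sources get merged or selected differently between runs. Near 80, I'd expect a high median and tight quartiles. Beyond that, the strong sources should largely keep their scores, while the extra components fit weak variation that changes with the subjects drawn, forming a growing low-scoring group.

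Now I can count ranks. The lower quartile reaches that group when a quarter of the components are surplus, at roughly K = 107. The median follows at roughly 160. The upper quartile would cross at roughly 320, so it should stay relatively high through most of your range, perhaps sagging near 300. Any splitting of real sources will soften these transitions.

So expect the lower quartile to fall first, the interquartile range to widen, and the median to drop well after 80. Go ahead and queue them.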